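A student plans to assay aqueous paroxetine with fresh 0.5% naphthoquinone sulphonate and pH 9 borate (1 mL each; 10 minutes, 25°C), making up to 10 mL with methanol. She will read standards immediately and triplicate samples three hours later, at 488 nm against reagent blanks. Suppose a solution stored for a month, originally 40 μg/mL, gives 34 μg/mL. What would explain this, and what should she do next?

The missing 6 μg/mL could have disappeared in the storage bottle, during derivatisation or while the coloured product waited. Derivatisation is the same for samples and standards and uses a large excess of fresh reagent, so the wait and the storage need the closer look.

Paroxetine's secondary amine displaces the sulphonate to give an aminonaphthoquinone. To explain the result, this would have to lose 15% of its absorbance in three hours. It is a conjugated, amide-like product, and dilution into mostly methanol should keep it dissolved and slow further reaction. A drift of a few percent is plausible, but 15% is less likely in stoppered flasks away from strong light. Continued colour development or methanol evaporation would raise the result. Excess reagent can darken, but a blank of the same age accounts for that.

During the month of storage, paroxetine could adsorb to the container or degrade, particularly in light. It is fairly resistant to hydrolysis in the dark. Adsorbed drug never reaches the reaction, whereas breakdown products that keep the piperidine NH can still form colour. The assay therefore measures dissolved reactive amine, and degradation could be greater than the reading suggests.

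The likeliest explanation is a real loss of about 15% of reactive amine from the stored solution, with the three-hour delay contributing little. Intact paroxetine is then about 34 μg/mL at most. She should assay the stored solution beside a fresh 40 μg/mL standard, reading both promptly and again at three hours against matching blanks. A ratio near 0.85 at both times would confirm the loss. HPLC of the solution and of a methanol rinse of the emptied container would then distinguish degradation from adsorption. Meanwhile, she should use freshly prepared solution for quantitative work.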